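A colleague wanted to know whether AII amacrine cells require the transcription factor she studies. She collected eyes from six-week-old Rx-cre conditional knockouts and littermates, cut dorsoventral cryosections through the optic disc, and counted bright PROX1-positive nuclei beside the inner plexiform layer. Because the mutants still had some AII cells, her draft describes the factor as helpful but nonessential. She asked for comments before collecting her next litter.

That conclusion is premature, because those cells may never have lost the gene. Rx-cre can recombine fully in nasal retina and patchily elsewhere, and her sections bypass the nasal side. Evidence for this bias is limited, so she should first map the protein in oriented wholemounts. If it holds, she should cut marked eyes nasotemporally, compare nasal fields with matched controls, and present temporal fields separately. Provided adult AII cells normally express the factor, she should also co-stain the survivors. Only survivors lacking it would support calling it nonessential.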